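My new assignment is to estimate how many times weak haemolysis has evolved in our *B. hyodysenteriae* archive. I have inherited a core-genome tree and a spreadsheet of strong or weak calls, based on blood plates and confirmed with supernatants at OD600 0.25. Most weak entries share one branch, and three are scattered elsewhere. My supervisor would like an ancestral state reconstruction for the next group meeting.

Haemolysis changes with culture density differently in different strains, so an isolate can be weak on agar and at 0.25 yet fully active at 0.55. Each scattered tip could therefore add an origin that never happened. I don't know how common this is, and repeating the early assay won't tell me.

I'll retest those three first, alongside a member of the main weak branch. I need independent cultures harvested at 0.25 and 0.55, with strong and weak controls matched at each. Using washed sheep erythrocytes, I'll calculate percentage lysis as 100 × (sample − broth)/(detergent − broth), diluting if it saturates. Since 0.55 is just a working value, I'll add a later harvest if activity is still going up.

An isolate keeps its weak call only if it is clearly below the strong reference at both densities. One that catches up becomes strong, flagged as density dependent, and those tested only early remain unresolved. I mustn't relabel from tree position, because that could erase a real independent origin. Then I'll reconstruct with and without the flagged isolates.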